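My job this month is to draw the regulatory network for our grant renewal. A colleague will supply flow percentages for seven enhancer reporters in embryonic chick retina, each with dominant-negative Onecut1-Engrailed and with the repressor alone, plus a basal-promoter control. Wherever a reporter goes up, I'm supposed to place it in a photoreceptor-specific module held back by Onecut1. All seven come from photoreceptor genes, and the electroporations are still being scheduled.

Every enhancer in this panel comes from the same cell class, so nothing in it can show that a rise belongs to that class. That matters with this fusion, which gives roughly 2- to 4-fold increases for several photoreceptor enhancers and for the bipolar Chx10 enhancer too. I could draw an entire module from a response that bipolar reporters share. The basal promoter will sit near zero regardless.

I'll ask for Chx10 and an amacrine-cell enhancer in the matching vector, both bright enough to count, with both effectors in the same sessions. Then I'll divide each reporter's mean percentage under the fusion by its repressor-only mean.

Two flat references would let me use the usual comparison. A split would send the important arrows to an independent knockdown. If both go up, I'll start by taking each candidate's fold change over theirs and looking for a confidence interval entirely above 1, noting in the legend that specificity assumes a common background.

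Anything that rises only as much as the references gets drawn outside the module, as fusion-responsive.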